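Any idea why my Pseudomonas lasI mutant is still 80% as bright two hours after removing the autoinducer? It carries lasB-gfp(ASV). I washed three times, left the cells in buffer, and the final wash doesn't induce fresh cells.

Slow GFP turnover is the likeliest reason. GFP(ASV) disappears through ATP-dependent proteolysis and dilution by growth. In P. aeruginosa the first can be slow even in fed cells, and buffer stops the second. Your 80% implies a half-life of about six hours, plausible even with an intact tag. The rate varies by strain and starvation may slow it further, so measure yours.

Resuspend the washed cells in warm growth medium at OD600 0.05, alongside cells in buffer and in medium with autoinducer. Sample every 30 minutes for three hours, then hourly to at least eight, diluting to maintain growth. Brightness per cell should fall fastest in medium without autoinducer, though a full reset may take overnight. Track total fluorescence too, to separate degradation from dilution.

If growing cells stay bright, LasR may still hold signal, which your wash test wouldn't detect. A gfp RT-qPCR will show whether transcription continues, in which case extend the chase. If transcription has stopped and you need a faster reset, sequence the ASV tag, and consider the faster LVA version if it's intact.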